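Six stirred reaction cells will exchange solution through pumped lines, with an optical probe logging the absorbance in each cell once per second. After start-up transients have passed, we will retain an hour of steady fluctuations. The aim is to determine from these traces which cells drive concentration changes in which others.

Granger causality alone will be insufficient, since reaction rates can depend nonlinearly on concentration. Just a few such dependencies may make a linear model connect numerous cells that have no direct influence on each other. Those connections can outperform phase-randomised controls.

We will first estimate the linear network, selecting autoregressive order by the Bayesian information criterion and using 100 surrogates. We will then apply partial mutual information on mixed embedding (PMIME), with lags exceeding the longest plausible transit time. Earlier readings will enter each cell's predictor set in order of added conditional information, until none contributes significantly. Cells represented in that set will count as drivers.

Should the linear network be considerably fuller and contradict PMIME, we will set all of it aside and prefer PMIME, provided coupling appears broadband. Transmission confined to particular oscillation frequencies can undermine PMIME itself. If that coincides with nonlinear kinetics, no network will be claimed.

Prior evidence is narrow and not uniformly reproduced. We will therefore generate about 100 realisations each of linear, quadratic and band-limited networks matching our traces' length and spectra, requiring false detections near or below the significance level.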